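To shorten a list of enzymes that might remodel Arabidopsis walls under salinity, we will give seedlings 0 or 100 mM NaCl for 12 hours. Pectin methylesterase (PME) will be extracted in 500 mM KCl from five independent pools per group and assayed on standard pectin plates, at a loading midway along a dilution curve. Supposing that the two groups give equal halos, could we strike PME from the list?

Comments: Saturated halos would be the usual worry, but loading midway along the dilution curve takes care of that. More serious is that samples from two environments are judged in a single, third one. This reveals lasting differences, such as how much enzyme was made. An enzyme that simply runs faster while something is around it keeps no record of that once it has been taken out.

PME from salted and unsalted walls will share one buffer and one gel, so the comparison is biased towards no difference. Equal halos would mean only that extractable activity is similar, and dropping PME would cost you a good candidate.

Salt does lower pectin methylesterification in these seedlings, probably by stimulating enzyme that is already there. Base the decision on tests that can see this.

1. Keep the KCl extraction, and match buffer volumes across wells.
2. Run 5 µg of each extract on gels with and without an added 100 mM NaCl, alongside boiled controls. Expect larger halos with salt.
3. Dot-blot wall pectin from seedlings treated for 24 hours, using 2F4 backed by LM18 or JIM5 to detect de-esterification.
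4. Include seedlings given salt together with the PME inhibitor epigallocatechin gallate. If salt enlarges the halos and the inhibitor reduces the wall change, keep PME on the list, recording activation in the plant as an inference.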